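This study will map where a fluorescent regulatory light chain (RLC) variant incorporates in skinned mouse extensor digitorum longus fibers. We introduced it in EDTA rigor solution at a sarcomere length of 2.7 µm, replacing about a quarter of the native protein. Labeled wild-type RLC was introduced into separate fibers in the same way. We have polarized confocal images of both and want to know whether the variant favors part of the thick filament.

The natural first analysis would treat the brightest zone as the variant's preferred site. However, rigor exchange itself tends to favor sites outside filament overlap. Easier access apparently outweighs any loosening of RLC on strained, actin-bound heads, so even wild type should be brightest in the proximal P-zone.

We will therefore proceed as follows.

1. We will locate the start of overlap during exchange as half the sarcomere length minus the measured thin-filament length. Filaments of 1.1 µm would put it 0.25 µm from the M-line.
2. We will fit total intensity with separate zonal densities convolved with the measured point spread function, starting nonspecific binding at 10%. A uniform model will show how much tip dimming comes from blur.
3. We will claim a preference only if the variant's normalized profile differs from wild type's.
4. Any structural conclusion will rest on intensity-normalized polarization.

The expected bias comes from rabbit psoas, its mechanism is inferred, and laboratories report mixed results. Our wild-type fibers will show whether it occurs in this mouse muscle, and how strongly.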